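Dear student,

Plasmid stability tests are supposed to reveal whether partition proteins deliver DNA to both daughter bacteria. Yet weakened proteins can look sound when encoded beside their binding site, and cause heavy loss when supplied from another plasmid. Nobody knows why.

Selections for bacterial transporters can flatter too. Variants that move polysaccharide precursors well enough to rescue an engineered strain often fail under native pathway expression, possibly because the selection made survival easier. These cases share a pattern, if not a mechanism: a generous test makes a damaged protein look healthy.

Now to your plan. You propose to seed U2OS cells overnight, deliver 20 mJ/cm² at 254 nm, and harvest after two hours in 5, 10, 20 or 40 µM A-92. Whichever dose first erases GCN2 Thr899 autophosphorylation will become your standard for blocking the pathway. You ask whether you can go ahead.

You too would let one possibly generous test decide whether a protein still works. Inhibited GCN2 is your weakened variant, self-phosphorylation may be its easy task, and keeping eIF2α phosphorylated its harder one. That explanation is untested, but chasing the band invites overdosing, and around 20 µM the drug can trigger the very eIF2α phosphorylation you hope to prevent.

About 5 µM can already block the substrate's phosphorylation while Thr899 looks much the same. Some labs find otherwise, so check it yourself. Shift your series down to run from 1.25 to 20 µM, include vehicle, and duplicate everything without UV. Blot for phospho-Ser51 and total eIF2α. Then settle on the lowest dose that stops their ratio rising after UV and doesn't raise it in the unirradiated dish.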